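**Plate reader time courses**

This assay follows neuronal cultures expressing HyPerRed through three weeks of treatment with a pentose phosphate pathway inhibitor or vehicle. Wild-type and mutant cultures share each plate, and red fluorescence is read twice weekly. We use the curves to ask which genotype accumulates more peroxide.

1. Include sensorless wells to define background, because chronic redox disruption may extinguish sensors faster than culture ageing, imitating low peroxide.
2. At every reading, confirm that added peroxide brightens spare wells of each genotype and treatment. Evidence for sensor loss is slight, and its onset is unpredictable.
3. Compare only days when all groups are detectable and responsive. Log dark wells by group as unmeasurable, since normalization cannot restore them.
4. Fix a parallel plate at week three and stain for 4-hydroxynonenal, because lipid damage remains measurable after sensors fail.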